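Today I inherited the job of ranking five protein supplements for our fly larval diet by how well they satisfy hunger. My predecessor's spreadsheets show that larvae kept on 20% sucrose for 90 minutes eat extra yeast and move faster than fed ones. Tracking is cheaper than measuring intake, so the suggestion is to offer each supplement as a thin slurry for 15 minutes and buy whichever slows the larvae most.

Every slurry contains water, so all five could look excellent. That much sugar leaves larvae thirsty, drinking around twice their normal amount, and plain water returns their pace to roughly normal within those same 15 minutes. Wanting yeast does not prove that they hurry for protein.

I will add a water-only recovery group beside the supplement, fed and continued-sucrose groups, with equally brief rinses. I will score recovery separately for speed and subsequent yeast intake. If water matches the slurries on speed, I will rank supplements by how much they reduce yeast appetite beyond water alone.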